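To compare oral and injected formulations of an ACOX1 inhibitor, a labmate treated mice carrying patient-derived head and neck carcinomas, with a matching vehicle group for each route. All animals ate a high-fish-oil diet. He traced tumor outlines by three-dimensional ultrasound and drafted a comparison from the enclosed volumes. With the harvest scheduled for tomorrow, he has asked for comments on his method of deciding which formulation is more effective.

Ultrasound improves the outline, but an outline still encloses dead material. When hosts eat fish oil, blocking ACOX1 can leave a full-sized xenograft with fewer cancer cells, the remainder apparently being fluid, necrosis and perhaps stroma. The better formulation could go unnoticed.

He should designate surviving cancer mass as the deciding measure today, ahead of volume or weight. Tomorrow he should weigh, bisect, drain and reweigh all tumors identically, then fix them for sectioning at three or more evenly spaced levels.

The essential step is blind, fixed-threshold scoring of entire sections for pan-keratin-positive cells with intact nuclei, excluding necrosis identified on neighboring H&E. Keratin debris must not count, and vimentin-positive, keratin-negative stroma gets its own score.

Viable cell area divided by total tissue area, multiplied by drained weight, gives each mouse's burden. Necrosis and stroma stay in that total, while skin, rips and cavities come out. He can then compare the formulations' vehicle-adjusted effects on log burden.

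Whether patient-derived tumors behave this way is uncertain. He should check scores manually, record torn tissue by group and see whether composition explains any mismatch with ultrasound.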